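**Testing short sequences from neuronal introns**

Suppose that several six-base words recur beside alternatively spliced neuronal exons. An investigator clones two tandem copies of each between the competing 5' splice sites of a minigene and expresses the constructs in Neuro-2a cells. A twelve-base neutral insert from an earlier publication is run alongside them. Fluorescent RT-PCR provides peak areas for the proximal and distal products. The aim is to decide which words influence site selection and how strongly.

Intronic regulatory motifs are so short and numerous that any twelve-base insert may contain one, even after exonic enhancers and silencers have been excluded. In this position they tend to suppress the intron-proximal site. A word that performs like the published insert may therefore be just as active as it is.

Take the baseline from six to nine unrelated inserts of equal length. Search each, with its junctions, for exonic motifs and all members of conserved intronic motif families. Then assay every one in triplicate, because a clean search does not guarantee inactivity.

Express results as distal / (distal + proximal). Reclassify a control only when a motif match accompanies the predicted shift, disclose that decision, and display unexplained outliers. Compare words with the mean of the retained controls, using a t test at p below 0.01, and judge their strength against the variation among those controls. Check the calls again against the most suppressive one retained.

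Control bias varies with context and is not well characterized, so measure it in the reporter and cells actually used.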